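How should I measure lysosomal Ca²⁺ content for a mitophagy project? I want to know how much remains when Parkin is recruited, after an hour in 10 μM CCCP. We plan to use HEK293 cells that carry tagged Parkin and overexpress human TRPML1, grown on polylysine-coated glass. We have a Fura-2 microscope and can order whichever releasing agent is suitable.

Best answer: You will be judging a store by what comes out of it, after a treatment that can also act on one of its exits. A release peak reflects how quickly ions emerge relative to their removal. An exit that opens more readily can therefore give a taller peak from a smaller supply. Doubling its open probability at 70% of the driving force, for example, speeds release by 40%.

Your exit is TRPML1, which is persistently activated by the oxidants from stressed mitochondria. If you chose its agonist ML-SA1 as your gauge, you could report that lysosomes gain Ca²⁺ during mitophagy when they are probably losing it.

Under your conditions, expect CCCP to enlarge the ML-SA1 peak while shrinking the response to GPN, which releases Ca²⁺ independently of TRPML1. This happens even with the channel overexpressed, probably because easier opening outweighs a partial leak. Use GPN for your estimate of content, and call it approximate, since GPN can also mobilize ER Ca²⁺. Give submaximal ML-SA1 to separate sister coverslips, recording both in Ca²⁺-free solution with 1 mM EGTA. For each probe, subtract the baseline and divide the treated peak by the vehicle peak. A GPN ratio below one beside an ML-SA1 ratio above one suggests a smaller store with a tonically active channel.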